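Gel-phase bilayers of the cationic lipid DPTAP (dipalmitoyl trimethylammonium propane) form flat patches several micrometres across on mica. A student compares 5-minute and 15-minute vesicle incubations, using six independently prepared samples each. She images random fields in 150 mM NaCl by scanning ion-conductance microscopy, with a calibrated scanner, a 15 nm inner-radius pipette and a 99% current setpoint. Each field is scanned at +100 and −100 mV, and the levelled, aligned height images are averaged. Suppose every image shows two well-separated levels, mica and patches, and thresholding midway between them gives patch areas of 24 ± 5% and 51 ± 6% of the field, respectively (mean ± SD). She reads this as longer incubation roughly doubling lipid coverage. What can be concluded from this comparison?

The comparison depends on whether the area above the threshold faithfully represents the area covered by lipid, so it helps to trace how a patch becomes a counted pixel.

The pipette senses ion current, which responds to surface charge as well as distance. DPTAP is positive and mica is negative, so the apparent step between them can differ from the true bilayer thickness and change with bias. What matters is whether that distortion could move pixels from one class to the other. It need not be small for her method to work, and I would not count on salt or averaging to remove it. Every image has two well-separated levels, so a wrong step height simply carries the midpoint threshold with it and selects essentially the same regions. Her thickness values may be unreliable, but thickness does not enter the covered fraction.

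Only the edges are ambiguous. This pipette should blur them over some tens of nanometres, and even a 40 nm outward shift around a patch 3 µm across adds only about 5% to its area. That would be one to three percentage points here, against a difference of 27.

The fields are random and each group has six independent preparations. The standard error of the difference is about 3.2 points, giving a 95% confidence interval of roughly 20 to 34 points, and the ratio of the means is about 2.1.

Her reading holds without further work. Under these conditions, incubating for 15 minutes rather than 5 roughly doubles the fraction of mica covered by DPTAP.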